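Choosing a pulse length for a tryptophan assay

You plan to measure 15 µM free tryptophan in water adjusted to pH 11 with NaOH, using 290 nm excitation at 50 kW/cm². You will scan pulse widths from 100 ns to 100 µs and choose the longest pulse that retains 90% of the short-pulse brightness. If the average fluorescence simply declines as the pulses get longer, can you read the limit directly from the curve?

Yes. A declining curve is normal for this sample and needs no correction.

The case that needs attention is strongly excited tryptophan in acid with little or no buffer. Near pH 2, its fluorescence rebounds across widths of 0.5–10 µs, which could disguise triplet relaxation, and 40 mM HEPES is added to suppress the rebound. The effect weakens at intermediate pH and gives way to a small decay above pH 9.4. At pH 11, you are well past that boundary.

The small decay might come from proton exchange instead of triplet filling. Your limit depends only on how much brightness is lost, so you do not need to assign it.

Confirm the pH just before measuring, because alkaline water absorbs carbon dioxide. Record the sample and a blank, allowing recovery between pulses. Subtract the blank, divide by illumination time, and normalize to the 100 ns reading. Keep the NaOH recipe as it is, and select the longest width whose normalized signal is at least 0.90.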